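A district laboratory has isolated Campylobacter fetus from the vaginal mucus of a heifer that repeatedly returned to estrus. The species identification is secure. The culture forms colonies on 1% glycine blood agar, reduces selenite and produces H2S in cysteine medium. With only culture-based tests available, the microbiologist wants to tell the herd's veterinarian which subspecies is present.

A quick answer of "subsp. *fetus*" could conceal notifiable venereal disease. The reason follows from what a plate measures.

Let T be the highest glycine concentration a strain tolerates under fixed conditions. Colonies at concentration c show only that T ≥ c, so here T ≥ 1.0%. For subsp. *venerealis*, T can reach 1.1%. The observation therefore fits either subspecies. The two positive reactions cannot decide, since biovar intermedius shares them with *fetus*. The evidence needed is **T > 1.1%**, and the procedure follows from that.

1. Locating T takes several values of c around the limit. Use, for example, 0, 1.0, 1.1, 1.2, 1.3 and 1.5%, although this spacing is not validated.
2. Closely spaced values demand accurate preparation. Grams of glycine = 10 × percentage × final liters, blood included. Thus 500 mL at 1.2% takes 6.0 g.
3. Apparent tolerance depends on conditions, so fix them. Use duplicate plates, McFarland 1 inocula and microaerobic incubation at 36–37°C for around three days.
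4. The limit is thinly documented, so test it on the same medium with genetically typed *fetus*, classical *venerealis* and intermedius. All must grow at c = 0, and only *fetus* at c > 1.1%.
5. Estimate T as the largest c giving clear growth.
6. Combine T with H2S and selenite. For this doubly positive isolate, T > 1.1% implies *fetus*, whereas T ≤ 1.1% implies intermedius. A doubly negative isolate with T ≤ 1.1% would be classical *venerealis*. Retest or refer other outcomes and uncertain endpoints, without appealing to the unreliable 42.5°C test.

Occasional strains fall on the wrong side in either direction, so report the conclusion as presumptive, with the concentrations used. Obtain genetic confirmation for *venerealis* or for any result bearing on breeding certification. Until T is located, the subspecies is undetermined and *venerealis* is not excluded.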